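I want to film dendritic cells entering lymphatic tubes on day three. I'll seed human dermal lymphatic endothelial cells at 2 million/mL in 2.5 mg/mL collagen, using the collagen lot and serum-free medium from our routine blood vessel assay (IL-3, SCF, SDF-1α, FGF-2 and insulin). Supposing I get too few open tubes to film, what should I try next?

Most people would blame the collagen, but that lot already serves your routine assay. I'd look at the transfer of conditions between subjects with different needs, since whichever is farther from its optimum appears less able than it is. Simulators meet this when one charge-scaling factor describes magnesium acceptably but makes calcium bind too weakly, probably because bound calcium keeps more charge. Each ion needs its own calibration.

Your medium was calibrated on blood endothelium. Dermal lymphatic cells in it make mostly cords that appear to disassemble, so you could discard perfectly usable cells. Excess contractility and regression signalling are suspected, though unproven.

The fix is an empirical one. Start fresh gels, keep the five factors, and add 10 µM each of forskolin, SB239063 and tubacin, plus 100 µM IBMX, straight after the 30-minute polymerization. Replace the complete medium at 48 hours. Expect branching networks with lumens by 48–72 hours, with no VEGF-C, and check CD31-stained cross-sections of a spare gel before adding dendritic cells.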